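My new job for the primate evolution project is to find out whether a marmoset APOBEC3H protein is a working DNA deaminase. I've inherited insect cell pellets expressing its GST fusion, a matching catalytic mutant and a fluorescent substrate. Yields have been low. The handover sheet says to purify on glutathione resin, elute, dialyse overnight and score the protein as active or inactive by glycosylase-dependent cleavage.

I couldn't trust an "inactive" score from that workflow. Human APOBEC3H haplotype I, made with the same tag in insect cells, can lose all measurable activity on coming off the resin. That is known for only one construct, so the marmoset protein may be fine, but testing it while bound is a cheap precaution.

I'll capture, wash and assay in one sitting, as cold storage could cost activity too. The washed beads will become a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Each 18 µL gets 2 µL of 1 µM substrate and two hours of mixing at 37°C. Then I'll treat the supernatant with glycosylase and alkali and look for cleavage on a denaturing gel.

I need mutant beads, a tube without glycosylase and a uracil oligo with beads as controls. I'll also elute part of the batch and test a matched amount. If only the bound portion works, my score is "active", with a warning about elution.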